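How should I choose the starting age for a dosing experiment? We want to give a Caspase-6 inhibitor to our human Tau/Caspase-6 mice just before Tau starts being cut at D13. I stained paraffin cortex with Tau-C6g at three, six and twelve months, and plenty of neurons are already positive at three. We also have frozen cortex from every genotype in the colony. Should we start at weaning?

You have not yet measured an onset. Tau-C6g labels paraffin sections even from mice that lack its epitope, so your young animals could look positive with no D13 cleavage at all. Evidence on this covers just one protocol, so stain wild-type sections to check yours.

Rebuild the time course by denaturing western blot. Make a reference by incubating roughly 200 ng of recombinant human Tau with 330 ng of active Caspase-6 for one and four hours at 37°C. Find a Tau-C6g dilution that detects this but not undigested Tau. Run both alongside about 20 µg of cortical lysate per lane, including wild-type and Tau-only mice at each age. Add heat-cleared human-Tau brain lysate digested with Caspase-6, and use a light-chain-specific secondary.

Look for a Tau-sized band missing from the wild-type and undigested lanes. It must exceed the Tau-only level before you attribute it to your drug's target.

Such a band shows that cleavage has begun by that age. Earlier blank lanes cannot define a cleavage-free window, because this antibody can miss cleaved brain Tau. If everything is blank, choose the age on other grounds.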